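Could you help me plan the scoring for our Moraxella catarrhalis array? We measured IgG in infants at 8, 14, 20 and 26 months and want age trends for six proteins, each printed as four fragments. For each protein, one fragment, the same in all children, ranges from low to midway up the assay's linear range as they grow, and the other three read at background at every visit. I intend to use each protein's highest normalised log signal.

Go ahead with the highest signal. That score becomes misleading when a dominant fragment is already high and stays flat, through saturation or a biological plateau, while responses to other fragments change underneath it. Your proteins each have just one responding fragment, and it varies within the linear range. There is no second response for it to conceal.

1. Take the maximum of the four normalised log signals for every protein in every sample.
2. Plot those scores against age, joining the points that belong to each infant.
3. Estimate the age trend for each protein with a model that allows for repeated measurements, such as a mixed model with a random intercept for infant.
4. Report the changes with confidence intervals, and account for testing six proteins.
5. Name the responding fragment, so that readers know which region each trend describes.

Averaging would weaken the trends here. A rise of d log units in the responding fragment would appear as only d/4 once the three silent fragments were included.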